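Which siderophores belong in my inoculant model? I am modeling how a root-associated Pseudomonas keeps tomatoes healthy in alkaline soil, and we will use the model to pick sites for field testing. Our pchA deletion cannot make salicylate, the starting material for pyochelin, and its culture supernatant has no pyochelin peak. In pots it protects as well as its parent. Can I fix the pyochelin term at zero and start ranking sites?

Best answer: Those pots can't justify zero. Roots and other microbes can release salicylate, and your mutant retains the enzymes that turn it into pyochelin. A blank supernatant doesn't show what happens in soil.

Make an in-frame pchF deletion in the same parent and run all three strains in your soil. Also culture them under low iron with and without a noninhibitory dose of salicylate, measuring pyochelin. If feeding rescues pchA but not pchF, and only pchF protects less, keep the term. If neither deletion weakens protection, zero is reasonable for that soil.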